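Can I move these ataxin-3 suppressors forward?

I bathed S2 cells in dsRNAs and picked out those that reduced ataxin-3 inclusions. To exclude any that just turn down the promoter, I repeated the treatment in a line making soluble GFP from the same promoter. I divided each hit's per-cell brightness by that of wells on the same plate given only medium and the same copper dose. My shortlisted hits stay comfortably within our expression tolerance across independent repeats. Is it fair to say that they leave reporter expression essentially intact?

Yes. Matching a reference can mislead when the reference wells contain a control dsRNA, because that molecule may accidentally silence a host gene and dim the reporter. Equally dim hits would then look normal.

Your reference wells received only medium and copper, so they contain no dsRNA that could pull the baseline down. Your ratios already compare each hit with ordinary induced expression, and they need no correction. Report that expression stayed within your tolerance of untreated cells, and proceed to the usual confirmation with non-overlapping dsRNAs.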